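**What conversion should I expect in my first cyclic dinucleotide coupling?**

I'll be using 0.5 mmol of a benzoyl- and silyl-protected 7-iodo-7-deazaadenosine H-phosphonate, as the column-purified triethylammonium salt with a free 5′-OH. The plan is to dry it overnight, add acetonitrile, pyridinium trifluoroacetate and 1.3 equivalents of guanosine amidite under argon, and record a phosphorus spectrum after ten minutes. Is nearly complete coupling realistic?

**Best answer**

Because your hydroxyl is already free, you've left out the deprotection that normally comes just before coupling. Steps are named for one job but often do several, and dropping one can change how much of a reactant ever gets into solution.

In your case, the missing acid and pyridine leave you with a triethylammonium salt that may barely dissolve in acetonitrile. I would expect poor coupling, though the evidence is too thin for a percentage. You might then blame the activator, but adding more or switching to ethylthiotetrazole is unlikely to help.

Keep the dichloroacetic acid and pyridine treatment even with no DMT group present. It can make this kind of salt dissolve and couple, possibly by forming the H-phosphonic acid, although the species is uncertain.

Provided your protecting groups tolerate it, stir the salt for 10 minutes with 6 mL of dichloromethane, 90 µL of water and 6 mL of 6% dichloroacetic acid in dichloromethane. Add 0.73 mL of pyridine, evaporate, and strip three times from anhydrous acetonitrile. Don't wash the residue. Once it has dissolved in 1.25 mL of acetonitrile, add your amidite solution to make about 5 mL, and stir for 10 minutes with no added activator.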